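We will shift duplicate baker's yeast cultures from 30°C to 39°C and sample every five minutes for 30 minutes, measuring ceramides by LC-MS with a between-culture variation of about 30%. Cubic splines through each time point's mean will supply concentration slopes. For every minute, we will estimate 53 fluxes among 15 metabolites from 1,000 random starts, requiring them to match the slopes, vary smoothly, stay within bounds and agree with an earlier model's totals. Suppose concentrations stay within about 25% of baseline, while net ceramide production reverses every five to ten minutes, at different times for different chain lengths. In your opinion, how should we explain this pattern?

Reversals every five to ten minutes match the sampling interval, which is what a spline does when forced through noisy points. With 30% variation and duplicates, each mean has a standard error of roughly 21%, so excursions within 25% of baseline are compatible with constant concentrations. Differentiating turns that scatter into alternating slopes, with different timing for each chain length. The fluxes must match those slopes, so smoothing constraints and 1,000 starts cannot validate them. I would not offer a biological explanation, because noise alone could produce this pattern. Run flat profiles with matching scatter through the pipeline, add replicates and an unshifted control, and fit curves that allow for measurement error.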